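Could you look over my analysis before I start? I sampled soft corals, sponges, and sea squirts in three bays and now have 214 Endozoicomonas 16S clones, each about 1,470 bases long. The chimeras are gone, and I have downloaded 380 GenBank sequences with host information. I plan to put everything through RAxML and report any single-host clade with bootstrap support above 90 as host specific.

I would change the plan, because a clade scoring 100 could still represent just one version of the gene. A single Endozoicomonas genome may hold quite different 16S versions, and each clone captures only one.

Begin by adding every copy from complete genomes to your alignment. Use stretches that repeatedly separate copies of the same strain to label your 214 clones and all 380 downloads. Hold back short or ambiguous entries. Work with the type that dominates the references, and treat a substantial second type separately. Something like a third may drop out of the main set, so check that all three host groups remain represented.

Next, realign with a Hahella outgroup. Alongside RAxML under GTR plus gamma, run parsimony, bootstrapping both 1,000 times, and a converged Bayesian analysis. These can conflict over some two-thirds of their splits, so report only host clades that all three recover, favoring those found in several bays.

Finally, color your pooled tree by type and host to see whether mixing would have misled you.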